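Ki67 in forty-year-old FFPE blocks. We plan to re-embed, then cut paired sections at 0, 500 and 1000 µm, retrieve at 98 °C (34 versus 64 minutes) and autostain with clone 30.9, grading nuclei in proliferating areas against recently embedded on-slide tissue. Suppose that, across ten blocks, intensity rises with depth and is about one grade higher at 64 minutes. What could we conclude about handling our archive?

Both trends have a reasonable physical basis. Tissue near the block face has had the greatest exposure to oxygen and moisture, so deeper sections should retain more antigen, while longer heating can expose epitopes that remain masked after shorter retrieval. Pairing the sections at each depth separates these effects.

Longer heating might instead produce nonspecific nuclear staining. To explain a whole grade, that background would have to be readily visible, and it should also appear in resting nuclei, such as those of quiescent stroma and mature epithelium. These cells are already available for inspection in the archival sections and the on-slide controls. About an hour at 98 °C is within ordinary automated retrieval practice, and clone 30.9 is a well-established diagnostic antibody, so an artefact of that size is unlikely. It would also not readily explain why intensity rises with depth at a fixed retrieval time.

Deeper levels also sample different cells, which could differ in proliferation. However, that would mainly alter the number of positive nuclei, whereas the grade concerns their intensity within proliferating areas. There is little reason for such variation to favour the deeper levels consistently across ten blocks.

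The reasonable conclusion is that Ki67 staining in this archive is impaired near the block surface and can be improved by both deeper sectioning and longer retrieval. Where tissue thickness permits, trim to about 500 to 1000 µm, stain freshly cut sections and use 64 minutes, keeping the protocol consistent across cases. For small or irreplaceable specimens, try longer retrieval before sacrificing tissue. The improvement does not prove that the original intensity has been fully restored, and other antigens would need their own assessment.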